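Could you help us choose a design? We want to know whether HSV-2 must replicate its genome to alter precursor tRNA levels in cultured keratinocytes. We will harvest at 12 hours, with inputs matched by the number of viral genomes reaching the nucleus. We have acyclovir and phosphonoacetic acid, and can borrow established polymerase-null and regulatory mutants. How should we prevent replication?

Most people would worry first about unequal infection, but matching nuclear genomes takes care of that.

I am more concerned that three of your options disable the same enzyme. Methods with a common route carry common blind spots, so they can be unanimous and mistaken. In bacterial genomics, a plasmid present in the raw reads can be missing from two assembly outputs, simply because both descend from the processing that lost it.

For you, either drug or the polymerase deletion would limit templates and hence viral transcription. A response that needs only plentiful viral RNA would then seem to need replication.

With HSV-1 in fibroblasts, polymerase blocks abolish tRNA induction although a nonreplicating ICP4 mutant retains it, possibly because that mutant makes more RNA. For your system this is only a suspicion, so run an ICP4-deficient mutant beside mock, wild type and the polymerase blocks. Check genomes by qPCR, and measure whether the mutant really transcribes abundantly: add spike-ins to equal amounts of total RNA before ribosomal depletion, then divide viral reads by spike-in reads for each condition. If it gives the response, replication is not strictly required. If every nonreplicating infection fails, leave dependence unresolved unless some reach the viral RNA levels of infections that give the response.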